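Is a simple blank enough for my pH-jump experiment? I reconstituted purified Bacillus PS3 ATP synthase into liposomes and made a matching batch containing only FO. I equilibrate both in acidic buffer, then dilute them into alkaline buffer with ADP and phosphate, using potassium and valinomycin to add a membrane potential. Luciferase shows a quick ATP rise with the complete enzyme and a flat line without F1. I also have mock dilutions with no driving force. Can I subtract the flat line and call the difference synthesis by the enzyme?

Yes, the ordinary subtraction is right here.

A blank lacking F1 becomes doubtful when it is a starved, living deletion strain. Such cells may also lose the ability to make ATP by substrate-level phosphorylation, so their silence could reflect general impairment. In that setting, you would run both F1 and FO deletions and check each with a parallel glucose pulse before accepting either as background.

You have purified protein in liposomes. There is no metabolism for the absence of F1 to damage, and no glycolysis to turn glucose into ATP. A glucose pulse would tell you nothing, so go ahead as follows.

1. Match the lipid amount, buffers, valinomycin and ADP stock between preparations. ADP often carries some ATP, which should contribute equally to both.
2. Convert light to ATP using known ATP additions in the final reaction mixture, since luciferase output depends on pH and salt.
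3. For each preparation, calculate R(t) = [ATP(t) − ATP(0)]jump − [ATP(t) − ATP(0)]mock. This removes the starting ATP and any drift unrelated to the driving force.
4. Calculate R(complete enzyme) − R(FO only). With your flat blank, the correction should be small.
5. Fit the earliest, nearly linear part of the corrected curve, because the gradient soon decays. Divide the slope by the amount of enzyme to get a rate. Note that this averages over all the enzyme, including any facing the wrong way.
6. Repeat with independent reconstitutions and report the spread, along with the pH and potassium concentrations on each side.

You can describe the result as ATP made by the synthase under an imposed proton motive force. What the enzyme does in a growing cell is a separate question.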